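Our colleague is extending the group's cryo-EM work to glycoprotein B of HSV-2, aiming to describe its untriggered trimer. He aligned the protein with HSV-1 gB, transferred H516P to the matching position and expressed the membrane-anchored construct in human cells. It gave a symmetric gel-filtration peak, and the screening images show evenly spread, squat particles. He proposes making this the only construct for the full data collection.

The transferred proline sits in the central helix, which in HSV-1 gB is straight both before and after fusion. Prolines stabilize other fusogens by occupying hinges that are already bent in the prefusion form. Here the bend belongs to an open, primed intermediate, which H516P traps. Primed trimers are also squat, so neither screening result establishes closure.

He should make unmutated HSV-2 gB his main sample. He can use his alignment to match HSV-1 residues 31–904, retaining the membrane-proximal region and the N-terminal tethering helix, then add a signal peptide and N-terminal tag and extract in DDM/CHS at pH 8. Handled this way, the HSV-1 protein stays about four-fifths closed.

The tether appears conserved among human alphaherpesviruses, but similar behavior in HSV-2 remains a prediction. To test it, he should sort the squat particles by three-dimensional classification, counting sealed trimers with straight helices separately from cracked ones with kinked tips.

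If too few are closed, the next candidate is the equivalent of S392C/A527C, without proline. That disulfide pins domain II in its closed position, and he should verify it against his wild-type map.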